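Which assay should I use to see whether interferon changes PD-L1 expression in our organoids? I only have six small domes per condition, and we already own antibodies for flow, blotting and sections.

Use flow cytometry. It measures surface PD-L1, shows whether all cells or only some respond, and needs just a few thousand live cells per sample.

1. Treat with interferon gamma at about 20 ng/mL for 24 hours (or 1,000 U/mL for type I interferon), alongside vehicle controls.
2. Pool two domes per sample to give three replicates, or three domes if each yields under about 10,000 cells.
3. Remove the matrix in the cold, then digest with TrypLE for 5 to 10 minutes, keeping the time identical across conditions.
4. Stain for 30 minutes on ice with anti-PD-L1 and a viability dye. Add HLA-ABC if you have it, to confirm that the interferon worked.
5. Compare median fluorescence on live single cells, using a control without anti-PD-L1 for each condition, since treatment can change autofluorescence.

Most losses happen during washes, so coat tips and tubes with BSA and stain in a V-bottom plate. Domes from one plating are technical replicates, so repeat across three passages for statistics.

Sections are the better choice if you care where PD-L1 appears or the organoids dissociate badly, and embedding them in agarose first keeps them together. I would skip blotting, which could use all six domes for a lane or two and cannot distinguish surface from internal protein.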